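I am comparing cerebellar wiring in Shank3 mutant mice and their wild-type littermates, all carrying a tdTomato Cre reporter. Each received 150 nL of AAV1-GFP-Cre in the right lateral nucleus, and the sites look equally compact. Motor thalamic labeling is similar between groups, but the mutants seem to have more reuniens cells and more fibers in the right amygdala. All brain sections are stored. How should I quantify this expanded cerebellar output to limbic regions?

First establish whether that labeling comes from the cerebellum. Even with a compact site, virus can infect the parabrachial nucleus, probably by moving along the superior cerebellar peduncle that it surrounds. Parabrachial neurons innervate reuniens and the amygdala, and very little Cre gives full reporter expression. Unequal leakage could therefore mimic a genotype effect, and normalizing to injection size would not remove it.

Work blind to genotype, and give the first three steps the most care.

1. Track the peduncle forward and survey the entire right parabrachial nucleus, without skipping the external lateral division. Check the adjacent cerebellar, vestibular and cochlear nuclei too.
2. Judge infection by nuclear GFP, since real cerebellar input can also turn parabrachial cells red. Acquire the injection core, ventrolateral thalamus and parabrachial nucleus with matched settings. Roughly, thalamus-like dimness indicates transfer and core-like intensity indicates infection.
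3. Remove mice with substantial infection or robust parabrachial output labeling. Look for dense ipsilateral central and basomedial amygdala fibers, reuniens somata and possibly suprachiasmatic somata.
4. Score trace infection in the mice you keep. Then unblind and ask whether limbic labeling follows that score within each genotype.
5. Check each target against conventional tracing. The contralateral red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus should dominate. List parabrachial targets lacking established lateral nucleus input as unresolved, and test them retrogradely in both genotypes.
6. Interpret stray cells separately. Cortical or striatal somata may reflect passage across two synapses, and area postrema cells may reflect virus in the blood.
7. In new animals, reduce the volume and aim dorsally, at the cost of missing some outputs.

Support for this leak is qualitative, its route is inferred, and no safe dose or exclusion limit has been validated. Finding it would not disprove a limbic projection, and it would matter little for your motor thalamic comparison.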